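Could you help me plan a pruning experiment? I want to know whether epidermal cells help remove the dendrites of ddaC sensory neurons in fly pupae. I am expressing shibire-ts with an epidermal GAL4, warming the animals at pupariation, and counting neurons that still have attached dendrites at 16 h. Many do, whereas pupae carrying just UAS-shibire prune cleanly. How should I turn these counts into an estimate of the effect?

Counts like these arise from everything a pupa inherits, together with the heat it experiences. Your experimental animals received GAL4, its insertion site and linked variants, all of which your controls lack. Any of these might hold up pruning without shibire, so your present comparison could credit shibire with a defect of the driver stock.

Cross the driver to your background strain now. Alongside it, repeat driver × UAS-shibire and UAS-shibire × background, keeping the neuronal marker the same. Rear everything at 18°C, warm the white prepupae together, and confirm that they develop at similar rates.

For each genotype, find the fraction of neurons with attached dendrites. Subtract the larger control fraction from the experimental fraction, and obtain a confidence interval by resampling whole pupae.

At the pupal neuromuscular junction, a glial driver can stall half or more of the synapses unaided. That figure may not carry over to your driver or to dendrites. If your driver-only pupae prune normally, your original comparison stands. If many fail, backcross the line or choose another before collecting more.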